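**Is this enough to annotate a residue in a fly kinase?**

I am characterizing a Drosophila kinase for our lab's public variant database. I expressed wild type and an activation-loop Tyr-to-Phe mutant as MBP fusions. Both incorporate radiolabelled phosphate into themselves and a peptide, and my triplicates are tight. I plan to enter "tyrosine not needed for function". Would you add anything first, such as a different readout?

**Best answer**

Most people would add another readout, but it would only confirm what that particular fusion does. The very same mutant can be active on MBP and almost dead on GST, with wild type active on both. Possibly MBP steadies a shaky fold, or GST dimerization worsens a small defect. The evidence is slim, the cause is unsettled, and neither tag is known to be closer to the native enzyme.

You can find out whether your protein is affected. The first step matters most.

1. Make MBP and GST fusions of wild type, your mutant and a kinase-dead control. Purify all six together, then repeat from separate cultures.
2. Cut the tag off some of each and separate it away. Bear in mind that the protein may keep whatever folding or phosphorylation state it acquired during expression.
3. Run autophosphorylation and peptide assays side by side, staying in the linear range. Match kinase by moles, since the tags differ in mass.
4. For MBP, GST and untagged protein separately, work out (mutant rate − dead rate) / (wild-type rate − dead rate).
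5. Check whether the formats differ more than your separate preparations do.
6. Enter "substitution tolerated in vitro" if activity persists throughout. "Required in vitro" would need values near zero throughout. For a split result, enter "construct-dependent" and look at aggregation, stability and activation-loop phosphorylation.

The word "function" also needs flies. Put the mutant under its own promoter in a null background, next to a wild-type rescue, and verify comparable protein levels. An active fusion does not guarantee rescue, and failed rescue might mean that the tyrosine has a regulatory role. If untagged protein and flies agree, you can worry much less about tags.

If you have to submit today, write "active as an MBP fusion; provisional, other formats untested".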